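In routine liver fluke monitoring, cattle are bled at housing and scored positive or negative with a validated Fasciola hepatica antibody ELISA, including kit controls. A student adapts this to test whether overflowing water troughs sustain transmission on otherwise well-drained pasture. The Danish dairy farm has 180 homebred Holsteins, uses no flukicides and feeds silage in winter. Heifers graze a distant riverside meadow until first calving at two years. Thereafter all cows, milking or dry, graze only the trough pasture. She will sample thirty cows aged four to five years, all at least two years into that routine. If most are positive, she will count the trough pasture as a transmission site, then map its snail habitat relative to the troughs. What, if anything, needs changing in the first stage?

The inference requires that antibodies found in these cows reflect infection acquired on the trough pasture. A validated ELISA with kit controls makes false positives an implausible explanation for a positive majority. Homebred animals exclude purchased infection, and properly fermented silage is an unlikely source because metacercariae survive ensiling poorly.

That leaves the riverside meadow, which is plausible snail habitat and which every cow grazed as a heifer. The design relies on two years away being enough to erase that exposure. Cattle eliminate many flukes within a year, but some can survive for two years or longer, and no flukicide is used to remove them. Survivors continue to stimulate antibodies, which can then persist for months after the last fluke dies. Cows aged four to five are only two to three years away from the meadow, so many could remain positive even if the trough pasture transmits nothing.

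Routine monitoring only needs to establish exposure, whereas this study must locate it. Egg counts or coproantigen tests would not resolve the difficulty, since surviving meadow flukes would register too. Older cows would reduce the ambiguity without removing it. What locates transmission is a change from negative to positive in animals grazing only the pasture in question. Newly calved heifers are awkward for this purpose, because few may be negative.

The first stage should therefore replace the single survey of cows with a seroconversion test in homebred young stock that have never grazed and are old enough to have lost maternal antibodies. They should test negative before turnout, graze only the trough pasture through autumn, and be retested with the same ELISA about four to eight weeks after housing. Clear seroconversion would support transmission on that pasture and justify mapping its snail habitat.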